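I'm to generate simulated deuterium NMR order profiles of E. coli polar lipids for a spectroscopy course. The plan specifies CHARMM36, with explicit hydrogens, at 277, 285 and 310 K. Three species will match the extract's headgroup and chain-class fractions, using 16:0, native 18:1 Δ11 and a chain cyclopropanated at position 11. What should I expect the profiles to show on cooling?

I needn't worry about reconstructing C–H bond directions, because the hydrogens are all there. However, each class of molecule is being collapsed to one representative. Correct totals don't preserve the differences within a class, and those differences probably help keep a mixture fluid.

In this bilayer the short unsaturated chains are missing, and every kink sits at position 11, where it disturbs its neighbours less than it would at mid-chain. Some rise in order on cooling is normal, but I may see a jump from partial ordering at 277 K, and even at 285 K. The students would take that for a property of the extract.

So a model limited to a few native chains, even if they were all dominant ones, can be too ordered despite correct saturation. I'll propose moving the kinks inward, using non-native 18:1 Δ9 and cy17:0 cis-9,10. Saturation must still stay near 37%, which I can manage by giving PG two cyclopropanated chains and no palmitoyl. Labs don't all agree on this effect, so I'll check against a full-composition bilayer at each temperature, with microsecond replicates at 277 K. There, a trans fraction of about 65% would point to partial gel, while one below 62% would suggest no gel but could still hide partial ordering, so I'll also look for a cold-end rise beyond the reference's.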